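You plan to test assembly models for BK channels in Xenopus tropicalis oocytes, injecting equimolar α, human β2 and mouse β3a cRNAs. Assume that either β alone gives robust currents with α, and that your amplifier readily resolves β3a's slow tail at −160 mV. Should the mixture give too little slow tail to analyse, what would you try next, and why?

Model answer: A faulty β3a construct is the obvious suspect, but it works alone in these cells. What changes in the mixture is that two components call on one fixed resource, and the less successful claimant can then seem inactive. In bacteria making a sugar-bearing antibiotic, output can be poor for unresolved reasons, yet rise sharply once other consumers of the sugar precursor are removed.

Here β2 is the other consumer, and both subunits need α. In the usual Xenopus laevis oocytes, this equimolar pair gives essentially β2 currents, despite β3a's faster inactivation. That bias has no established mechanism, so it is only suspected in tropicalis. Overlooking it could mean weeks spent remaking sound cRNA.

I would leave β2:α near 1:1 and change β2:β3a to 1:4, 1:8, 1:12 and 1:24, with the same stocks and a single oocyte batch. If β2 is masking β3a, the slow tail should return progressively. I would then convert injected amounts to an effective β2 fraction, p = sQ2/(sQ2 + Q3), fitting one s for all the mixes in this species before choosing between assembly models.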